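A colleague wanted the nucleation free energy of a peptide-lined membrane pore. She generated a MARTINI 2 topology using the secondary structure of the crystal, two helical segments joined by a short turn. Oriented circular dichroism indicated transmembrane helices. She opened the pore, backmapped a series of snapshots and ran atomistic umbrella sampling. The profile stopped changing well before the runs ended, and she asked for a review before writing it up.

The turn copied from the crystal acts as a hinge in MARTINI 2. Peptides can enter the pore folded into a U and need microseconds to straighten, so her profile could be steady yet tens of kJ/mol too high.

Given her spectra, she should rebuild with one continuous helix, backmap again and repeat the sampling. Modestly extending the existing windows is unlikely to help. Other groups report mixed outcomes, so this advice may not suit every peptide. She should test it by counting folded and spanning peptides in both preparations, before and after backmapping.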